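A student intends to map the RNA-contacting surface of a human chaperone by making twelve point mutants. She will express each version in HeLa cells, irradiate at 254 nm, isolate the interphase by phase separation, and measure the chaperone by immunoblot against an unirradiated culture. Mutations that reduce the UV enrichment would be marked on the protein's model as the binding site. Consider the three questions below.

**1. How does the interphase signal arise?**

UV joins proteins to RNA, and the complexes collect between the phases. However, protein without detectable RNA also increases there after irradiation. Her bands could contain either kind, so she might map a binding site on a nonbinder.

**2. What should she do before making mutants?**

She should test the wild type for an RNase-dependent shift. She emulsifies 200 µL of guanidinium-phenol interphase suspension with about 7% chloroform and overlays four parts of 3.75 M lithium chloride in 50% isopropanol. She inverts slowly and waits a minute, repeating at least four times, then vortexes and spins at 14,000 × g for five minutes. A 95% methanol wash, DNA depletion and a second precipitation follow. Equal aliquots, incubated with or without RNase Cocktail (2 µL per 15 µg RNA, minimum 0.2 µL) for two hours at 37 °C, are blotted beside input and unirradiated material.

**3. Which outcome justifies mapping?**

Digestion must clearly strengthen the chaperone's normal-mass band, only after UV, with nucleolin responding and β-tubulin absent or steady. She can then compare mutants by that gain. Without it, binding is unproven, and she should postpone mutagenesis until an independent in-cell assay supports it.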